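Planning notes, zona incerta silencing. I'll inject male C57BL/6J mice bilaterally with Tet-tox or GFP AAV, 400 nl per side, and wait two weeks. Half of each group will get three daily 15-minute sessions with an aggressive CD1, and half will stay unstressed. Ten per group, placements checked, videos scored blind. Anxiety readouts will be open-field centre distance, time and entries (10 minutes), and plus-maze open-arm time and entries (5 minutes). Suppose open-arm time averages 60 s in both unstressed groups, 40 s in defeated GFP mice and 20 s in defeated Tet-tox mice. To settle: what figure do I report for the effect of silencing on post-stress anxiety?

Let's start with what defeat does in each group. GFP mice go from 60 to 40 s, losing 20 s, while Tet-tox mice go from 60 to 20 s, losing 40 s. The effect we want is the difference between those losses.

Could we be looking at impaired movement? The zona incerta influences locomotion, and 400 nl could reach neighbouring tissue. But a motor deficit large enough to halve open-arm time should probably show in unstressed Tet-tox mice too, and they match their controls. With placements checked, that explanation is unlikely, and we can confirm it using total distance and closed-arm entries from the same videos.

We should also remember that Tet-tox acts during both defeat and testing. That prevents us from saying at which stage silencing matters, but it doesn't alter the size of its overall effect.

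So we report that silencing increased the defeat-induced loss of open-arm time by 20 s, from 20 to 40 s, with no baseline effect. We give this as the virus-by-stress interaction, −20 s with its confidence interval, alongside the four means. Defeated Tet-tox mice spent 50% less time in the open arms than defeated GFP mice, consistent with greater post-stress anxiety-like behaviour.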